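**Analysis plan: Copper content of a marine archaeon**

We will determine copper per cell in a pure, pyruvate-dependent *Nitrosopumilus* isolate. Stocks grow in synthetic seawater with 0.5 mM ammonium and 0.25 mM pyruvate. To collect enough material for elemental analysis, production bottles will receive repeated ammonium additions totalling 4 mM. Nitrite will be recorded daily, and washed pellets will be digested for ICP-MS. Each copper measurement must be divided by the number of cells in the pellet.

Pyruvate will accompany every ammonium addition at a molar ratio of at least 1:2, reaching 2 mM in total, and cell numbers will be measured at harvest. Pyruvate is used up in scavenging peroxide, so the stock allowance may not cover eight times as much ammonia oxidation. A shortage can halt growth without halting nitrite production. A denominator inferred from nitrite would then be inflated, and copper per cell would appear too low.

We will calculate this isolate's early yield as the change in cell density divided by the change in nitrite. Counts at each feed will be compared with the density that yield predicts. Any bottle whose counts flatten while nitrite increases will be flagged, have its pyruvate topped up, and be recounted to confirm recovery. All bottles will be screened for bacteria, which extra pyruvate favours. Copper will be normalized to counts of the washed suspension.

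The ratio is a provisional recipe from *Nitrososphaera viennensis*. Our late counts will show whether it suffices for this isolate.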